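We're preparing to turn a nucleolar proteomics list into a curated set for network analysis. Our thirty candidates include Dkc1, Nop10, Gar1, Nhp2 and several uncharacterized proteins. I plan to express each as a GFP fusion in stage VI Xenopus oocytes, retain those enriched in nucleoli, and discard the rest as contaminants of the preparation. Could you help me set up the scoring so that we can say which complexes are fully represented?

Change the discard rule first, because it would remove real residents and make the H/ACA complex look incomplete. Working experience with full-grown oocytes is that Gar1 and Nhp2 fusions collect in nucleoli, whereas Dkc1 and Nop10 fusions reach the nucleus and show no detectable nucleolar buildup.

1. Test Dkc1 in embryos, where you can expect accumulation. Try Nop10 there first too, though its success in embryos has not been established.
2. Screen the others in oocytes with a fibrillarin marker. Image isolated nuclei before and after 20 minutes in OR2 Ringer's solution, which releases soluble background.
3. For each negative, inject one mRNA batch into both oocytes and embryos, again with the marker. For embryos, start with 100–500 pg at the one- or two-cell stage and look after gastrulation.
4. If neither system shows enrichment, blot for intact fusion, then try a relocated or smaller tag.

Score enrichment in either system as support for residence. Carry the remaining candidates into the network as unresolved, and call no subunit absent on an oocyte image alone.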